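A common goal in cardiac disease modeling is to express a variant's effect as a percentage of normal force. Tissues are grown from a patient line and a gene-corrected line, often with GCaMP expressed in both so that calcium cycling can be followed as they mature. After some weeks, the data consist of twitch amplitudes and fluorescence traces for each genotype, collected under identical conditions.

Measure the variant's effect in tissues that have never expressed the sensor, reporting 1 − (mean mutant force / mean control force). GCaMP continually buffers Ca²⁺, so it can partly treat diseased tissue while slightly weakening healthy tissue. A large deficit may then look small despite identical handling.

Test the sensor separately by adding empty-vector and GCaMP arms to both genotypes. A higher mutant-to-control force ratio with GCaMP than with empty vector indicates masking. Because the evidence rests on one patient background, use this comparison to check your own system and never borrow a correction factor.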